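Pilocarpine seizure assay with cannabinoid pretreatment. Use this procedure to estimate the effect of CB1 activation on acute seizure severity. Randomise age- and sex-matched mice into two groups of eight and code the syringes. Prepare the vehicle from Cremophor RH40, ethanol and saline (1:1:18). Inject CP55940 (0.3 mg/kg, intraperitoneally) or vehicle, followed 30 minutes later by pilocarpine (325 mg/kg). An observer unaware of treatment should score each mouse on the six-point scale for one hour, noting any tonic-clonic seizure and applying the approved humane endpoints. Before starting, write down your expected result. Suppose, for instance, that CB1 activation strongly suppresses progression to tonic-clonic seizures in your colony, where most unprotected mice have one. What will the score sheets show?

I'll start with whether enough agonist reaches the receptors in time. CP55940 at 0.3 mg/kg is about 0.8 µmol/kg, and it is a brain-penetrant, high-efficacy agonist with roughly nanomolar affinity. Even if only around 1% of that nominal concentration were free in the brain, it would be several nanomolar. This is also within the dose range that produces hypothermia, analgesia and reduced movement in mice. Those effects are established by 30 minutes and generally last a couple of hours, covering the scoring window of 30 to 90 minutes after injection. The dose would have to be several times less effective than usual for activation to be negligible, which is unlikely in this standard vehicle.

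Could the vehicle itself protect the controls? Assuming 10 mL/kg, 5% ethanol delivers about 0.4 g/kg. That is a low dose, much of it will be cleared before pilocarpine acts, and both groups receive it. I wouldn't expect it to prevent seizures from 325 mg/kg pilocarpine.

I also wonder whether the scale could hide protection. Pilocarpine may still cause tremor and lesser seizures, while cannabinoid immobility can resemble the lowest seizure stages and give the observer a hint about treatment. That blurs the low scores, but a tonic-clonic seizure is hard to miss or mistake for sedation. Since most controls have one, there is ample room to see a reduction.

I expect the sheets to show clearly fewer tonic-clonic seizures and lower maximum scores with CP55940. As a rough illustration, six or seven of eight vehicle mice might have one, against zero to two treated mice. Treated animals will probably still show salivation, tremor and some lower-stage seizure activity, while more controls will reach the top scores or a humane endpoint.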